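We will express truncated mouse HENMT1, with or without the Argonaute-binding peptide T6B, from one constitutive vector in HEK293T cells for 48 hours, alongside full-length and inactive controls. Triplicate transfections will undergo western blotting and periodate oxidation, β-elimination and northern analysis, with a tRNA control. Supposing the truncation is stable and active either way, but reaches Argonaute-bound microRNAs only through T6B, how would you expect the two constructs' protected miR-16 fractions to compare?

Methylation of the terminal ribose protects miR-16 from periodate oxidation and β-elimination. Protected molecules keep their mobility, while unprotected ones lose a nucleoside and run faster. The tRNA control confirms that the chemistry worked, and the inactive enzyme establishes background protection.

Unequal expression could in principle make one construct look better than the other. To explain this comparison, however, extra untethered enzyme would have to methylate appreciably more miR-16. Nearly all mature miR-16 is bound to Argonaute, which, on your premise, that enzyme cannot reach. Both proteins are also stable and expressed from the same vector, and the western blots will reveal any large imbalance. A difference of a few-fold could alter how much protection the fusion achieves, but would not reverse the order. Untransfected cells may keep that protection below 100% at 48 hours.

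The T6B fusion should therefore give a substantially larger protected miR-16 fraction, seen as a clear unshifted band, while the truncation alone should resemble the inactive control, with almost all its miR-16 shifted.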